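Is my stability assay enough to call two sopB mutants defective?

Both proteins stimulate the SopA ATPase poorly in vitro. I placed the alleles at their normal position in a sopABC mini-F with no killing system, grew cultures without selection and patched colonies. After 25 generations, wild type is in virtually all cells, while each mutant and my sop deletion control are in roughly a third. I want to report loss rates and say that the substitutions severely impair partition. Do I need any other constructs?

Keep your present constructs and calculate the loss rates in the ordinary way. Extra constructs matter when a biochemically weakened allele looks stable, or nearly so, with its genes beside the centromere. That arrangement can hide defects, which supplying the operon from a second plasmid can expose. Your mutants already disappear as fast as the deletion control. Nothing is being hidden, and a more sensitive assay would add little because they have reached the partition-free ceiling.

1. Grow independent cultures of wild type, both mutants and the deletion under selection. Measure the starting plasmid-bearing fraction, F₀, when you remove the antibiotic.

2. Keep the cultures growing without selection and count generations, n, from dilutions and viable counts. Include early samples, perhaps at five, ten and fifteen generations, since a plasmid lost at 5% per generation is gone from half the population in about fourteen.

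3. Plate without antibiotic and patch to obtain Fₙ. Calculate L = 1 − (Fₙ/F₀)^(1/n). If you started near 100%, one third remaining after 25 generations corresponds to about 4% per generation.

4. Report each rate with its uncertainty and its ratio to wild type, next to the deletion rate. If wild type yields no plasmid-free colonies, follow it longer or give an upper bound for its loss. Show the biochemical deficit as wild-type activity divided by mutant activity.

5. Confirm that protein levels and plasmid copy number are comparable across alleles. Also check DNA binding, SopA binding and self-association, because an absent or misfolded SopB would give the same phenotype.

With those controls in order, you can say that both substitutions severely impair partition at the native locus, consistent with their weak ATPase stimulation. Avoid ranking the two against each other, since both are at the ceiling. These data also do not establish the minimum stimulation needed in cells, where the deficits may differ from those in vitro.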